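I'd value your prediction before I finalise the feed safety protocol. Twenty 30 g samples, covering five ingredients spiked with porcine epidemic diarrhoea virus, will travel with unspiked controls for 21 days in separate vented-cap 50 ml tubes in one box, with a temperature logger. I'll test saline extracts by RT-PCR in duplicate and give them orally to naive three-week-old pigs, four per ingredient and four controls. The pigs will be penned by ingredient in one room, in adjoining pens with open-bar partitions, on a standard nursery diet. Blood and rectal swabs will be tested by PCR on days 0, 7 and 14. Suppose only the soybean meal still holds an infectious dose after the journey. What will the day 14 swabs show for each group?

I'll start with the journey. Vented caps could conceivably let virus move between tubes, but it would have to leave one feed sample, cross two caps and arrive in an infectious quantity. That seems unlikely, and careful extraction should keep carryover small.

The room worries me much more. If the soybean meal pigs become infected, they should start shedding within roughly one to three days. Their diarrhoea will carry enormous amounts of virus, plausibly millions of infectious doses or more, while a naive young pig needs very little. Open bars allow nose contact and faecal splashing, and boots, handling and aerosols can reach distant pens. Only a minute fraction needs to cross, and each newly infected pen becomes another source within days. Two weeks allows several such rounds.

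Would sampling reveal the order? Probably not, because neighbours could already be positive by day 7. Shedding commonly lasts a couple of weeks or longer, so I wouldn't expect it to have cleared by day 14 either.

I therefore predict positive day 14 swabs in most or all groups, including the controls and the four ingredients that held no infectious virus. The soybean meal pigs will probably still be positive, but may be shedding less than pigs infected later. You couldn't tell which ingredient was responsible. I'd house each group in its own room, with separate airflow, clothing and equipment, handle controls first, and swab daily for the first week. With that separation, I'd expect only the soybean meal group to be positive.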